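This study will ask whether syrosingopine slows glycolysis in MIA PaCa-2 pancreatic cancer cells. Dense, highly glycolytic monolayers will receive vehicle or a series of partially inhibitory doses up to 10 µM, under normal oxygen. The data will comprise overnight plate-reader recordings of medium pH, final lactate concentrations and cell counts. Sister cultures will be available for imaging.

Output will be interpreted together with permeability. In such cultures, acutely removing roughly 70–90% of lactate permeability leaves overnight output nearly intact, so output alone cannot show whether the drug worked. Laboratories' results differ, and we will establish the response in our own stock.

1. We will record medium pH for 16 hours, with 2 mM HEPES and 2 mM MES as the only buffers. Cumulative acid output will be the sum of each pH fall multiplied by buffering capacity, verified against final lactate. Entire curves will be compared, because accumulating acid slows control and treated cultures alike.

2. Cells carrying a pH dye will spend five minutes in 30 mM lactate before a 25-millisecond switch to lactate-free solution. Both solutions will contain the drug. Slow exchange would underestimate permeability.

3. We will calculate permeability as intrinsic buffering capacity × initial rate of pH rise ÷ (intracellular proton concentration × intracellular lactate concentration). Lactate will be estimated as 30 mM × 10^(intracellular pH − loading pH). Measurements will be repeated after the full exposure, which could upregulate another MCT isoform.

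4. Intracellular pH will be measured at every dose, since slipping from 7.2 to 7.1 costs pancreatic lines about a fifth of their flux. Limited evidence from one line suggests that 10 µM syrosingopine acidifies cells and slightly reduces output, without establishing that one causes the other. We will test any contribution by raising intracellular pH with low-chloride medium at fixed external pH. Acidifying the medium would be ambiguous, as it also inhibits MCTs.

5. Any lasting fall in output will prompt checks of cell number, intracellular pH and tolerance to added L-lactate at matched pH.

We will take flux declining proportionally with permeability, at constant intracellular pH, as support for export limitation. Preserved output with persistently low permeability will be reported as a working inhibitor that does not block glycolysis.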